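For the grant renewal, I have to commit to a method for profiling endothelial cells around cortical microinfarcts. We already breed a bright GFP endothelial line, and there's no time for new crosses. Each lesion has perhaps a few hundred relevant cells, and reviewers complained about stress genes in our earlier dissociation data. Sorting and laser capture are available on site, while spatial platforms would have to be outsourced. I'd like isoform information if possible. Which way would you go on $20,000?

I'd commit to laser capture, which preserves lesion location and avoids dissociation stress. Sorting loses scarce cells, and outsourced spatial profiling usually gives little isoform information.

Spend about $3,000 piloting visibility and RNA quality. Soluble GFP is often faint in plain fresh-frozen sections, so perfuse with PBS then 20% sucrose, and soak overnight in cold 30% sucrose before freezing. This can keep bright cells visible without the RNA cost of fixation, but check fully dried slides, since thin endothelium may fare differently. A rapid lectin or CD31 stain is your fallback. Then pool 500 to 1,000 cells per mouse from six mice, with matched contralateral vessels. Allow roughly $12,000 for capture, full-length low-input libraries and paired-end sequencing, leaving $5,000 for RNAscope validation and repeats. If RIN falls below about 7, use random-primed libraries.

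Describe the samples as endothelial-enriched, since pericytes and astrocyte endfeet will come along, and present isoforms as exploratory, with RT-PCR confirmation.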